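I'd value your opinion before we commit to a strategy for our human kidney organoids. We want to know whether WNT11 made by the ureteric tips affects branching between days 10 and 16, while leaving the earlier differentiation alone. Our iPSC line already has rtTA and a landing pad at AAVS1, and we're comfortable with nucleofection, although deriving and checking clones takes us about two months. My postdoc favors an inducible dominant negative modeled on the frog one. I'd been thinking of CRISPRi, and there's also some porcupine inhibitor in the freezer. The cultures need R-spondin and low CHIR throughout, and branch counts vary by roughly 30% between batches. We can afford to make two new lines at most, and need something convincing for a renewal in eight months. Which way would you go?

I'd go with inducible CRISPRi. Your question is about WNT11 specifically, and a dominant negative may also inhibit WNT5A or other Wnts, so it would need considerable validation and still leave reviewers doubtful. Human WNT11 cut at the frog endpoint can also accumulate poorly and inhibit weakly. Stopping after residue 271 is a better bet, but is unproven in organoids, so your postdoc would first need to compare a few endpoints for protein level and inhibition.

Use both lines for doxycycline-inducible dCas9-KRAB at AAVS1, each with a different guide. Spend three weeks first testing four to six guides in a cell line that expresses WNT11, aiming for at least 80% knockdown. The main risk is silencing of the inducible promoter during differentiation, so include a fluorescent marker and check induction in tips using the pools while clones grow. Start doxycycline around day 8, since knockdown takes two or three days.

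Compare treated and untreated organoids within each batch, with the parental line on doxycycline as a control. Four or five batches with 10 to 15 organoids per condition, counted blind, is a reasonable start. Confirm knockdown and measure RET. If you add GDNF, include a lower dose, because excess could mask WNT11's role in sustaining it. That gives you clones by month three and data by month seven.

Try the porcupine inhibitor now, but only as supporting evidence, since it also removes the canonical Wnts that R-spondin amplifies. If the pools show silencing, switch before cloning to constitutively expressed, degron-controlled CRISPRi.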